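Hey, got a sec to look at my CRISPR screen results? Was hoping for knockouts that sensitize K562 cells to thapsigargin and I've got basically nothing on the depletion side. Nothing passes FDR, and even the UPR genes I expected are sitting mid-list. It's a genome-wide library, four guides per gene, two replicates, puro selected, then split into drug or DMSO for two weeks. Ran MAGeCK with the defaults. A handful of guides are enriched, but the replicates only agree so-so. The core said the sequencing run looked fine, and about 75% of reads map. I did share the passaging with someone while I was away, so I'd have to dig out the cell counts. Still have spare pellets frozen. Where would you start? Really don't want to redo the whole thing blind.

I'd start with those cell counts, as my best bet is a bottleneck from passaging or heavy drug killing. For 80,000 guides, you want about 40 million cells per replicate and arm throughout. Your mapping rate is fine.

Meanwhile, compare DMSO against day zero or plasmid counts. If ribosomal genes haven't dropped out and guides remain even, check Cas9 activity. Random guide loss in both arms suggests passaging or PCR, while loss only with drug suggests overdosing. If everything looks clean, suspect too little drug, especially if growth matched DMSO.

The pellets help if PCR input was limiting, so re-extract and amplify about 250 µg DNA per sample across parallel reactions. If the same guides stay missing, repeat at 500-fold coverage, piloting a dose that inhibits growth by 20 to 30%.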